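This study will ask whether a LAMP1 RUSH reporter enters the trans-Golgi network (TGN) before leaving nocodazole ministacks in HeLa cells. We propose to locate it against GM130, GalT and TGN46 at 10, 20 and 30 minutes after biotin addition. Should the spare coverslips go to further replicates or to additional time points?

A hasty analysis would call a plateau at GalT bypass, although such cargo can reach the TGN later. Replicating early times would not expose that error, so spare coverslips will extend the chase to 60 minutes at 37 °C. Because our claim concerns the route, we will add immuno-electron microscopy at 25 and 40 minutes.

Findings vary among laboratories, so we will record remaining Golgi intensity alongside position in our cells. If only a faint remnant reaches TGN46, we will report the route as unresolved. If substantial cargo passes GalT, we will not infer bypass.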